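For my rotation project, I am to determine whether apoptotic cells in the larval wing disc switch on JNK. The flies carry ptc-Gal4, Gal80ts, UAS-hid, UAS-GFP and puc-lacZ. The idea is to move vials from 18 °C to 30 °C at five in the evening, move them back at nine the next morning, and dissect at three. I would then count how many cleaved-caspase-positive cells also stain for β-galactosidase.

That comes to 16 h of Hid and 6 h of recovery, which leaves survivors labeled and dying cells with very little reporter. I could count perfectly and still wrongly conclude that apoptotic cells never respond.

What I need most is a set of vials given just 6 h at 30 °C and then 6 h at 18 °C. There will be less death, but dying cells do show puc-lacZ on that schedule. I can't skip the recovery to save time, since the reporter is mostly unchanged when the short pulse ends. I'll fix a few discs at that point for comparison, and take larvae without hid through every shift. In each set, I'll score dying and surviving cells separately within the GFP stripe.

Nobody has established why the long pulse gives dim dying cells, so I won't offer a cause as fact. Matching patterns would let me keep the overnight routine, with a claim limited to those times. Differing patterns will mean a time course, reported schedule by schedule. I'm setting up enough crosses for both pulses.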